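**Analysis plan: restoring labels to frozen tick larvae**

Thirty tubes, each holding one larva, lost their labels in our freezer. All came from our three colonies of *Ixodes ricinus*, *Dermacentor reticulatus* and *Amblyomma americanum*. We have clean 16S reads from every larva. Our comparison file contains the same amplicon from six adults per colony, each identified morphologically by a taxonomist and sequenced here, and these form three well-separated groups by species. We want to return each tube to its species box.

We will assign each larva to the species of its best match in the colony file. Best matches mislead when a reference bears the wrong name, especially if the true species has no correctly labelled sequence to compete with it. Here, every possible species is represented by independently identified adults that already group correctly over this exact amplicon, so no further reference audit is needed. We will run BLAST, confirm near-identity across the full read, repeat any poor match, and relabel the tubes.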